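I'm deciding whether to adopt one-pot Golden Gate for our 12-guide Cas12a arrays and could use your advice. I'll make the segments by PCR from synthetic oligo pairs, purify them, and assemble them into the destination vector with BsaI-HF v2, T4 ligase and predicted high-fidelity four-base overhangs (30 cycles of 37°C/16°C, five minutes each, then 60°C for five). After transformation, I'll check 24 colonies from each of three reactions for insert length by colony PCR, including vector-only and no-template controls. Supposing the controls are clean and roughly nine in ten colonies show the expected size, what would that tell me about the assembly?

My readout responds to the distance between two primer sites, so I first ask what I'd see if assembly had failed. With primers in the flanking vector, empty plasmid would give the vector-only band, and partial arrays would run short. Leftover assembly DNA on the plate could amplify, but is unlikely to give strong, clean bands in most colonies over their own plasmid.

Could an incomplete array pass as full length? Each repeat and spacer is roughly 40–45 bases, making the array about 500 plus flanks. One missing unit should be visible on a well-run 2% gel. The repeats could generate shorter PCR products, but that would tend to make good clones look bad.

Could the length be right and the contents wrong? Swapped or duplicated segments would generally need several misligations that happen to preserve length, which is unlikely with distinct high-fidelity overhangs. Small oligo or PCR errors are more plausible and would be invisible. At a rough rate of one per 1,000–3,000 bases, about 15–40% of arrays would carry one. That means picking a few clones, and would affect other oligo-based methods too.

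I would read about 65 of 72 correctly sized colonies, across three reactions, as good evidence that the assembly efficiently and reproducibly yields full-length arrays, and I would adopt it. The 90% describes the size of recovered clones, so I'd sequence three or four per construct to find one with all twelve guides correct.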